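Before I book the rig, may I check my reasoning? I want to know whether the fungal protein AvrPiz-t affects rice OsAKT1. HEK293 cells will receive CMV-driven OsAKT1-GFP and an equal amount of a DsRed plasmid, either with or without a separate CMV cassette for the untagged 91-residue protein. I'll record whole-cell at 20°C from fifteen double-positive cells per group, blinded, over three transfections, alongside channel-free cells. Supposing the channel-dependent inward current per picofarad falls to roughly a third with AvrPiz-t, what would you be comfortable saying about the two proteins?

Only the AvrPiz-t group carries an extra CMV cassette, which could compete with the channel for expression. Going from two similar cassettes to three would leave roughly two thirds of the channel even if capacity were fully shared, though, and you are choosing visibly GFP-positive cells. A fall to one third is well beyond that, and the GFP you already have would reveal unusually strong competition.

So I'd be comfortable saying that AvrPiz-t co-expression suppresses OsAKT1-mediated inward current in HEK293 cells, without needing other rice proteins. Whether it binds the channel, and whether it alters gating or surface abundance, would remain open. Go ahead and book the rig.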